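Anyone studying a fission yeast retrotransposon might expect an integrase frameshift to show what happens when only DNA insertion fails. It actually removes a protein that also assists recombination, so it gives a lower recombination baseline than intact but inactive integrase does. Losing a protein can cost more than losing its catalysis.

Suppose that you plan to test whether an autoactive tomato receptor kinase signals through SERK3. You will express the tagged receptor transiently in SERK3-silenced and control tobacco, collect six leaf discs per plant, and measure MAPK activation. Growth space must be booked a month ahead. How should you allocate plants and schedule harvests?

Like the frameshift, knockdown withdraws every service a protein performs, and replication only makes the combined effect more precise. Here the counterpart of recombination may be receptor accumulation. In Nicotiana benthamiana, silencing BAK1/SERK3 lowers SOBIR1 protein, although inactivating SOBIR1's kinase raises it. If your pair behaves similarly, you would overestimate SERK3's part in signalling. That remains a suspicion, so book space to test it.

1. Reserve silenced and control plants for a harvest before collapse, starting near 40 hours, in three independent batches.
2. Immunoprecipitate receptor from equal total protein. Steady or higher levels exclude this confound, while lower levels leave the knockdown ambiguous.
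3. Book unsilenced plants for co-expressing a neutral control, wild-type co-receptor and dominant-negative variants modelled on BAK1 D416N and C408Y.
4. Allow a pilot round to match receptor levels, then compare MAPK activation and phosphorylation per unit of receptor.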